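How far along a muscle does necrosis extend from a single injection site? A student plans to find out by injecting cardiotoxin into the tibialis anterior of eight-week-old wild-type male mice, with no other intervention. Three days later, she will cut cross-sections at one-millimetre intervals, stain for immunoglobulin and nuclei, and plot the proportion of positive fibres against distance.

1. When can this stain give a misleading picture of fibre death?

It can mislead in Atg16L1 hypomorphic mice. On day 3, fibres of normal appearance throughout much of the tissue outside the lesion contain immunoglobulin and displaced dystrophin, an observation still lacking numerical support. They seem to recover, as the same area on day 6 has no internal immunoglobulin and shows dystrophin at the fibre surface. Such fibres are counted on their own, and are called necrotic only if day-6 muscle shows replacement beyond the background in uninjured mutants.

2. Which detail determines whether the student faces that difficulty?

Her mice are wild-type. The tibialis anterior of otherwise untreated young wild-type males has no outlying zone of leaky fibres three days after cardiotoxin, so the ordinary reading of the stain applies.

3. How should she produce her plot?

At each level, she should divide positive fibres by total fibres, then average across mice at each distance. She needs no extra category or later cohort, and should report those proportions as necrosis.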